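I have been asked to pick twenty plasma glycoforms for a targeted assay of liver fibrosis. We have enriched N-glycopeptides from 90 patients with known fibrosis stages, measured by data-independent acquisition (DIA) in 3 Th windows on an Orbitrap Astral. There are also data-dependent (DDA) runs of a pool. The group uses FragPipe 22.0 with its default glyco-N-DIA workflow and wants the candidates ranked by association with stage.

A glycoform can only be ranked if it reaches the abundance table, so I need to look upstream first. This workflow exports only glycans with UniMod identifiers, which could cost me nearly half my identifications. More pool injections or a longer glycan list would meet the same filter.

I will reduce the accepted DDA identifications and the library to unique peptide-glycan pairs, then divide exported by identified, overall and per composition. If vanished compositions are absent from the builder's UniMod table, I can extend it or try a builder that accepts arbitrary masses. Neither repair is proven, so I must recount and see those glycans actually quantified. Failing that, my ranking gets labeled as covering a subset.

To learn what it overlooks, I will search the DIA files directly in Byonic, which derives precursors from MS1 and should go deepest. DIA-Umpire would give roughly a quarter as much, and MSFragger treating DIA as DDA almost nothing. MS1 quantification of direct hits is untested, so I will list those separately. Every finalist needs its Y ions and monoisotopic peak inspected.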